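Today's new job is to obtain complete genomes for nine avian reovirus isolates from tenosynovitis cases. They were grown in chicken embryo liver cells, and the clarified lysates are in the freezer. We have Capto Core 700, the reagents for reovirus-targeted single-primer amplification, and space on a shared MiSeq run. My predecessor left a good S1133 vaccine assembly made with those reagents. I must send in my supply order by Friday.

That S1133 assembly could mislead me, because adapted strains can sequence well where field isolates give only about 1–5% viral reads. Neither the resin nor the amplification gets rid of enough chicken RNA. My order therefore needs DNA probes for chicken 18S, 28S and mitochondrial RNAs, plus RNase H, DNase I and beads. After extraction and before making cDNA, I will hybridize, digest the host RNA, remove the probes and clean up. Viral reads should usually exceed half. Few isolates support that expectation, so I will check by mapping a pilot of mine.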